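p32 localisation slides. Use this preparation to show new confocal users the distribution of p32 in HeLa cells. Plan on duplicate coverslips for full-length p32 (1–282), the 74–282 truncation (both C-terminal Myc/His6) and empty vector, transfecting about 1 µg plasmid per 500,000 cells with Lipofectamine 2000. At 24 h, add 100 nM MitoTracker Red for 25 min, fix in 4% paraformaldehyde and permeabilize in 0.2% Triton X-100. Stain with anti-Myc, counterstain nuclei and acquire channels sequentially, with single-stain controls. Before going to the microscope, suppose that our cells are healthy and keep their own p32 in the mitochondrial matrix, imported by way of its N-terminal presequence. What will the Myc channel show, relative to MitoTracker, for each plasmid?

If these slides taught the wrong distribution despite clean empty-vector and single-stain controls, the fault would probably lie in the tagged protein itself. Those controls establish antibody specificity and channel separation, but cannot show that plasmid-derived p32 travels where native p32 does.

The tag could mislead by masking the targeting signal. However, that signal is at the N terminus, which enters the import machinery first, and the small Myc/His6 tag is at the opposite end. It should neither obstruct import nor be lost when the presequence is cleaved. Overexpression could instead saturate import and leave precursor in the cytosol. To change the reading, this would have to affect much of the protein in most transfected cells. Healthy HeLa cells readily import plasmid-expressed matrix proteins, so at this dose and 24 h, haze or aggregates should be confined to the brightest few.

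A further unseen failure would be antibody not reaching the matrix, leaving only stray cytosolic protein visible. Triton at 0.2% ordinarily opens both mitochondrial membranes after paraformaldehyde fixation, so this is also unlikely, and the fixable CMXRos form of MitoTracker Red withstands that treatment.

Full-length p32 should therefore give Myc-positive tubules and puncta that closely follow MitoTracker, with little cytosolic or nuclear signal. The 74–282 protein lacks the presequence and should appear diffuse through the cytoplasm, possibly with some nuclear signal, without enrichment in the MitoTracker-labelled network. Although it corresponds to the mature matrix protein, it is made in the cytosol without the means of entry. Empty vector should show only background Myc staining beside normal mitochondria, as should untransfected neighbours on the other coverslips. Moderately expressing cells will make the best demonstration, with the explanation that confocal overlap identifies the organelle but cannot resolve the matrix from its surrounding membranes.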